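Can a protein sit on the cell surface and evade a surface label? Mouse TMC1 largely does. A reagent that attaches biotin to external lysines marks it only weakly, probably because those residues are pressed against the membrane or paired with opposite charges.

The receptor Siglec-1 also slips past a probe. It grips sugars on its own cell, causing antibody 7-239 to undercount it, although antibody 7D2 is little affected. Each shortfall comes from the particular site being interrogated.

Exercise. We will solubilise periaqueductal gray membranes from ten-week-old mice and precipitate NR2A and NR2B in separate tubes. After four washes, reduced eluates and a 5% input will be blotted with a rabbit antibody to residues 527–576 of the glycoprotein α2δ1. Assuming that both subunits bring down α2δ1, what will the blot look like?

Solution. This design also interrogates just one site, across pools that may be chemically different, so whichever pool presents it poorly will be underreported. The internal antibody is our 7-239, although the obstacle here must survive denaturation. Which pool suffers has to be learned by experiment: expect bands in the input and NR2A lanes, and little with NR2B.

A shared association will then look NR2A-specific, possibly because the two pools are glycosylated differently. To score it correctly, divide both eluates among blots for the α2 N terminus, at 140–150 kDa, and the much smaller δ1, using 0.2 µm PVDF. Include input and control IgG precipitates, and accept association wherever both signals are reproducibly above IgG.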